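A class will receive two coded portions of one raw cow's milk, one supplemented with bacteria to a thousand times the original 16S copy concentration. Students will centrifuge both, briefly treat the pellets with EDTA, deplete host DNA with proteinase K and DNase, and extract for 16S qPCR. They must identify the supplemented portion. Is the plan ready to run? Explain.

Model answer: The plan packs cells together with bulk material before dispersing it, which can leave later treatments less effective. Such a loss misleads when it approaches the size of the difference sought, or when an absolute value is required.

In raw milk, spinning first produces a casein clot whose residue probably hinders proteinase K. Adding EDTA to 30 mM before spinning prevents the clot and gives three- to fourfold more signal, so the students may well lose about two cycles.

However, a thousandfold difference corresponds to about ten cycles at full efficiency. Even if the penalty fell entirely on the supplemented portion, it would still amplify about eight cycles earlier. The ranking cannot reverse, and only the ranking is requested. Run the plan as written, and choose the portion with the lower Ct.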